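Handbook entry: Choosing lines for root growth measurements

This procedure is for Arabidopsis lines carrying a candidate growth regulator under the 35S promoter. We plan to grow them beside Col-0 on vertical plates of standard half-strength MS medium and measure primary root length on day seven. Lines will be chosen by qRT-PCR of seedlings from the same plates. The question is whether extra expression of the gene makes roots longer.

1. Check the conditions in which the trait is scored. A 35S transgene can lose much of its transcript under salt, so tolerance assays need expression measured with and without the stress. These roots grow only on standard medium, so the usual screen already matches the assay.
2. Calculate ΔCt = Ct(transgene) − mean Ct(references) in day-seven seedlings, because that is when you measure the roots.
3. Keep at least three independent lines with low ΔCt, which indicates strong expression. Compare their roots with Col-0 and interpret the result as usual.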